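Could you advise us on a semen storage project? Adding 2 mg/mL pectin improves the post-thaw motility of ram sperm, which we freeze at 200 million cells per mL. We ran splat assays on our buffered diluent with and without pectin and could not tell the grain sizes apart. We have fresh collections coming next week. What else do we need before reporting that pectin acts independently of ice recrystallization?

Use those collections to repeat the assay with sperm in the drops. Cells can change how an additive behaves, so diluent alone may miss inhibition that occurs in your straws.

Prepare diluent, diluent with pectin, washed sperm, and washed sperm with pectin. Keep pectin at 2 mg/mL and both suspensions at 200 million cells per mL, then add matched lower and higher densities. The sperm-only sample accounts for cells physically hindering the ice.

Splat as before, anneal for 20 minutes at −8 °C, and calculate G, the mean size of each field's ten largest grains, for at least three independent preparations. You are looking for G(pectin + sperm)/G(sperm) to be clearly lower than both one and G(pectin)/G(diluent). Confirm with sucrose sandwiches of all four mixtures.

Support for this effect is slim and comes from red cells, so sperm may differ. A positive result would let you say that inhibition may contribute to protection. A negative one at straw density would make your proposed conclusion far more defensible.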